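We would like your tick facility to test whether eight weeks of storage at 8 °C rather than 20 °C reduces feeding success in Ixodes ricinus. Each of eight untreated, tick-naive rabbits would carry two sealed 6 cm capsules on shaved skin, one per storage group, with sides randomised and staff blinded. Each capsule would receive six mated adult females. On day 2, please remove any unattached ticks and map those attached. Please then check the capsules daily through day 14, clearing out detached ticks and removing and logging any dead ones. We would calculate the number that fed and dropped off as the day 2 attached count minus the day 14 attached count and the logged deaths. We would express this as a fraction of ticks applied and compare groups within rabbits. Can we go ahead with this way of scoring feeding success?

The subtraction treats every tick that was attached on day 2, and is neither still attached nor logged as dead by day 14, as having fed. So I need to consider how else a tick could leave that count.

On an exposed animal, I would worry about ticks being groomed off, eaten or lost, all of which would look like successful feeding. Here they are in sealed capsules inspected daily, which closes those routes. Deaths could also masquerade as success, especially if one storage temperature weakened the ticks, but you log and subtract them. With only six adult females in a capsule and their positions mapped, I would not expect us to overlook a carcass.

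I next wonder about live ticks letting go before they have finished. That becomes a real risk with acaricide treatment or acquired host resistance, but these rabbits are untreated and tick-naive. Once a female has established her feeding site on such a host, she normally stays until replete. Unmated females can stall partway through the meal, but yours are mated. They should generally finish in about six to ten days, so day 14 leaves room for a modest delay after cold storage.

Then there is the denominator. If storage reduced attachment, dividing by the number attached would hide part of the effect. You divide by the number applied, so a tick that fails to attach by day 2 counts as a failure, just like one that dies or never finishes. That is a sensible definition of overall feeding success, and it applies equally to both groups. Differences between rabbits are handled by the paired comparison, while randomised sides and blinding deal with position and observer bias.

I am therefore confident that the calculated number will closely match the number that actually fed and dropped off. Yes, go ahead with the scoring as you have described it.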